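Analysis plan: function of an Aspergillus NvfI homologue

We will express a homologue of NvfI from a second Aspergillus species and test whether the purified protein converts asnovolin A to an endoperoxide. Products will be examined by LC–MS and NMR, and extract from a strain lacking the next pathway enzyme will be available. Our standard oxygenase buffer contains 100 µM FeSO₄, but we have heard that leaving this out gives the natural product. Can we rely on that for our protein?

With the standard supplement, NvfI converts asnovolin A to a hemiacetal isomer of the endoperoxide. This has the expected mass and survives isolation, so even a sound NMR structure can lead to a false functional assignment. Free Fe(II) is suspected of rearranging the peroxide after it forms.

For NvfI itself, omission works: the metal already present supports catalysis, and the endoperoxide is the major product. For our homologue it is the best starting point, but the protein might respond differently to iron or emerge from purification with too little metal. We will therefore proceed as follows.

1. We will keep EDTA out of all purification and storage buffers to avoid stripping the active site.

2. The primary reaction will contain 10 µM enzyme, 250 µM asnovolin A, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, with no added iron. It will run for 2.5 hours at 30 °C.

3. A parallel reaction will differ only in containing 100 µM FeSO₄.

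4. Another will contain 1 mM EDTA, which abolishes NvfI activity, to test the metal requirement. We will not interpret turnover in the primary reaction as metal independence. A reaction without enzyme will show any background conversion.

5. We will extract chromatograms at the expected product mass and compare retention times across the reactions and the blocked strain's extract. A matching mass alone will not count as identification.

6. If the primary reaction is inactive, we will first try about 10 µM Fe(II), or one equivalent. This may or may not recover endoperoxide formation, so any resulting peak will face the same comparison with the fungal metabolite.

We will permit the supplement in preparative work only if reactions with and without it give the same product. Otherwise, we will isolate and characterise the product made without added iron and base the assignment on that compound.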